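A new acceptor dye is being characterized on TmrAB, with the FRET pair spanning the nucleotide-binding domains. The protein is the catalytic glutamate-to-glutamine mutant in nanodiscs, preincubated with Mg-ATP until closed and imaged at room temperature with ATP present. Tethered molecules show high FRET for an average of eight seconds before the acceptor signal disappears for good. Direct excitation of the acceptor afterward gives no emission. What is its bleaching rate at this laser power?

High FRET ends through bleaching or reopening, and independent rates add:

1/τ_observed = k_bleach + 1/τ_closed.

The last term matters when a mutant reopens on the timescale of dye survival, as MRP1's can. Here the acceptors are dark even under direct excitation, so the losses are bleaching. That fits mutant TmrAB in nanodiscs, which stays closed for tens of minutes, making reopening less than about 1% of the total rate. The ordinary calculation therefore holds: k_bleach = 1/(8 s), or about 0.13 per second. Use the mutant as it is.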